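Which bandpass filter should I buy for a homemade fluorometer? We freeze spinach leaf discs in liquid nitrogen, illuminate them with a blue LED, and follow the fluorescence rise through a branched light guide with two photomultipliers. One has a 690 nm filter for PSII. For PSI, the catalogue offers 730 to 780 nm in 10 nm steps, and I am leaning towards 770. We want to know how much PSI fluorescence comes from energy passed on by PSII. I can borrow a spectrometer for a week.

Best answer: Probably 750 nm, but borrow the spectrometer before ordering. In leaves at 77 K, PSII has a long emission tail that outlasts the PSI band. A 770 nm filter therefore passes proportionally more PSII light, which your photomultiplier cannot distinguish from spillover.

Give fresh replicate discs 30 minutes of weak far-red light, then freeze them. Record the Fm spectrum and R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm. Buy the filter where R is lowest. PSII's Fv/Fm is about 0.8 and PSI's about 0.2, so that minimum marks your purest channel.

Some PSII light still gets through. Estimate its share, γ, by fitting R(λ) = γR690 + (1 − γ)RI over 730–780 nm, with γ = (a + bλ)/Fm(λ). The free parameters are a, b and RI, the ratio for pure PSI. The fit should reproduce the dip, with RI below every measured R.

Your spillover fraction is S = (R/R690 − γ)/(1 − γ). Since γ is only fitted, also quote S for γ from 0 to 0.20.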